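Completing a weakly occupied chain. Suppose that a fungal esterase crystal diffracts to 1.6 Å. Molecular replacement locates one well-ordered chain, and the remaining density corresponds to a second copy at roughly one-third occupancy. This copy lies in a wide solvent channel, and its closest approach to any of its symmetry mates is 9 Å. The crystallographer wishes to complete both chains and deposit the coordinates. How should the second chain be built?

Most crystallographers would first place a copy of the ordered chain in the weak density and rebuild it in the measured cell. Here that is the correct approach.

A different treatment is useful when a one-third-occupancy molecule overlaps its own symmetry mate, so that two weak densities are superimposed. Given high-resolution data and an ordered copy, such a molecule is rebuilt in a temporary tripled cell, where REFMAC5 separates the alternatives by filling unmeasured reflections from the model. The esterase chain, however, comes no nearer than 9 Å to its mates. Its density is faint but belongs to one molecule. A larger cell would have nothing to separate, and would make two-thirds of the map terms model-derived without adding experimental information.

Proceed as follows.

1. Make the routine checks of space group and twinning, and retain the existing free-R set.

2. Refine the ordered chain and its obvious solvent well, since better phases make faint features easier to see.

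3. Fit a copy of that chain into the channel as a rigid body, starting at an occupancy of 0.33.

4. Refine one occupancy for the whole chain. Occupancy and B factors are correlated, so check that both remain reasonable, and avoid refining occupancies atom by atom.

5. Inspect the map at about a third of the contour level used for the ordered chain. Correct the backbone and side chains using difference density, with noncrystallographic symmetry restraints to support weak regions. Allow departures from the ordered chain where the data clearly call for them.

6. Add waters conservatively, giving those that depend on the weak chain a matching occupancy. Check doubtful segments with omit maps.

7. Validate geometry and rotamers, and examine R-free and the remaining difference peaks.

The second esterase chain should thus be built in place, and the model deposited in the cell in which it was measured.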